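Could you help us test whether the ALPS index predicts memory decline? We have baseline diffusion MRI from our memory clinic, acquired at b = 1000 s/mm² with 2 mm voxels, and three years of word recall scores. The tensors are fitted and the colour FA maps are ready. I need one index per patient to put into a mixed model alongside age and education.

The usual approach samples pure blue and green voxels, but these can hide left–right crossing fibres that inflate ALPS even when FA looks normal. Your model could then mistake fibre architecture for a perivascular effect.

Black out the colour map wherever λ2/λ3, the middle eigenvalue over the smallest, exceeds 1.8, checking this empirical cutoff against known crossings first. Blinded to recall scores, place your regions in the surviving blue and green. Because masking may also remove real signal, fit the model with conventional placements too. An association that weakens after masking may partly reflect crossings.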